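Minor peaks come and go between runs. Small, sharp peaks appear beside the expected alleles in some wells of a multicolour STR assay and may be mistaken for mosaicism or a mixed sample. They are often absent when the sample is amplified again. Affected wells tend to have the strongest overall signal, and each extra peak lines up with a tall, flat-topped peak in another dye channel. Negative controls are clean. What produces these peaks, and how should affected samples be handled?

These are pull-up peaks. An overloaded allele saturates the detector, so the software cannot separate the dyes correctly and some signal appears in another channel.

1. Confirm in the raw data that the extra peak coincides with the off-scale peak.
2. Reinject for a shorter time, or dilute the product about 1:5 to 1:10 and rerun in fresh formamide with size standard. Pull-up should disappear, whereas a true minor allele keeps its proportion while detectable.
3. Quantify the DNA and use the recommended input for future amplifications, often 0.5 to 1 ng.
4. If pull-up persists with all peaks on scale, repeat the spectral calibration with the correct dye set.

Call mosaicism or a mixture only from reproducible peaks in on-scale traces. Mixtures usually add alleles at several loci.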